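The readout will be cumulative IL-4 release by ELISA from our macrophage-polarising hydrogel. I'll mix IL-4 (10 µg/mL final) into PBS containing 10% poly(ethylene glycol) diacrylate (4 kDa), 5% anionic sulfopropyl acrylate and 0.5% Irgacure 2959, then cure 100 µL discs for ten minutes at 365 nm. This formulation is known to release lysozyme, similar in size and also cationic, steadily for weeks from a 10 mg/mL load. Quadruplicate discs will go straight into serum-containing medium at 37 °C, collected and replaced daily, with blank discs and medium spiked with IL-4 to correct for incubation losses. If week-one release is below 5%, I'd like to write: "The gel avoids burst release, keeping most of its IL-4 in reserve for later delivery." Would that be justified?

The ELISA registers IL-4 that has left the disc with its antibody-binding sites intact. Each disc receives 1 µg, so release below 5% means that less than 50 ng was detected. The proposed sentence requires most of the remainder to be intact and able to leave later.

Assay sensitivity is no obstacle, since even 1 ng in a few millilitres is measurable. Blank discs cover background, and spiked medium covers losses during incubation. However, the spike never experiences curing.

During that step, roughly 0.7 µM IL-4 sits in about 20 mM photoinitiator and a few hundred millimolar acrylate. Radicals can oxidise the protein or graft it to the network. Either could give very low apparent release with no usable reserve.

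The lysozyme result might seem to exclude this, but its load was a thousand times higher. A side reaction consuming 1 µg per disc would remove an unnoticed 0.1% of the lysozyme, yet equal the entire IL-4 dose. Damage need not scale that way, but nothing here shows that it doesn't. Likewise, a small population of very strong binding sites could trap the IL-4 indefinitely while barely affecting lysozyme. Reversible retention by the sulfonates remains plausible, but would look the same in week one.

The sentence would therefore not be justified. I would write, "Less than 5% of the nominal load was detected as released, immunoreactive IL-4 over seven days." Before claiming a reserve, extract crushed day-seven discs in high-salt buffer with carrier protein, checking recovery against discs given a known dose after curing. Then test the desalted extract in a quantitative IL-4 bioassay. Recovering most of the load in active form would support a reserve, although later delivery would remain an expectation until observed.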